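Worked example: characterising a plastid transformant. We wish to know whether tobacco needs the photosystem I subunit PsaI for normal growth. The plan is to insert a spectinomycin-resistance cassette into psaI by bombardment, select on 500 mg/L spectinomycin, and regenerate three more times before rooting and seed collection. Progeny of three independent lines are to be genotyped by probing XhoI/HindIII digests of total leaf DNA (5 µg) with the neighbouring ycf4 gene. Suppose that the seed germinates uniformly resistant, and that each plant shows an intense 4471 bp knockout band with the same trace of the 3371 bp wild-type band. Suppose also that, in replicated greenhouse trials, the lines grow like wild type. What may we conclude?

The faint 3371 bp band needs explaining first, because surviving wild-type plastomes could supply PsaI and hide a defect. A tobacco leaf cell holds roughly several thousand to ten thousand plastomes, so a band at, say, 1% of the main signal would represent tens to a hundred copies. To conceal a real requirement, those copies would have to persist in most chloroplasts and supply a stoichiometric subunit of an abundant complex from about a hundredth of the usual gene dose.

Persistence is the harder part. Plastome numbers fall steeply in meristems and egg cells, and mixed populations sort out as cells divide. After four rounds of regeneration and a passage through seed, you would expect residual wild-type genomes to be absent from some plants and enriched in others, giving variable bands and some bleached or variegated seedlings on spectinomycin. Selection for an essential gene can maintain a mixture, but usually with a substantial wild-type fraction. Uniform resistance and an identical trace across three independent lines fit neither pattern.

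The competing source is the nucleus, since tobacco chromosomes carry many pieces of transferred plastid DNA, some long enough to retain both restriction sites. At roughly 10 pg per nucleus, your 5 µg represents about half a million cells, enough to detect low-copy sequences on a well-exposed blot. A few to a few tens of nuclear copies against thousands of plastomes would give roughly 0.1–1% of the main signal, the same in every plant. Such fragments generally lack the signals needed for expression and plastid import, so they should supply no PsaI.

You may conclude that the lines are, in all likelihood, homoplasmic knockouts, with the trace band coming from nuclear copies, and that tobacco does not need PsaI for normal growth under your greenhouse conditions. Blotting DNA from purified chloroplasts should deplete the trace, but that is optional confirmation. Whether PsaI matters under stress remains a separate question.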